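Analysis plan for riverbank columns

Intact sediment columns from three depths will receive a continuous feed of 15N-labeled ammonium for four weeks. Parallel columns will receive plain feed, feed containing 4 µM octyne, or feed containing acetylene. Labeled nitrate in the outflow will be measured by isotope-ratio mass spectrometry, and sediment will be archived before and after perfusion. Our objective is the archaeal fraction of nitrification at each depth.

Conventionally, labeled nitrate leaving octyne columns would be scored as archaeal, but continuous dosing does not guarantee that bacteria stop, and both groups produce the same label.

We will therefore measure each group's amoA in the archived sediment before partitioning. Bacterial gains accompanying nitrate export under octyne will count as incomplete inhibition. For affected depths, we will fit a growth and oxidation model, including flow, to all treatments simultaneously, with a separate residual bacterial activity for each depth. Archaeal fractions will come from integrated uninhibited rates and will be withheld where fits are poor.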